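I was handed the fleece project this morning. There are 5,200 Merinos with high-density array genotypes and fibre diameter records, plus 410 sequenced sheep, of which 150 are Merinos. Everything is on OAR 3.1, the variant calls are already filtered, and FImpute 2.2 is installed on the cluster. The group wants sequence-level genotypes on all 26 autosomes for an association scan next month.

I shouldn't just convert the files and launch. Good individual calls can still pile up where the array has hardly any markers, and that can kill a chromosome's run.

My first job is therefore two counts per 1-Mb window, array and sequence, each set against its chromosome median. I'll flag marker-poor windows, with the variant-heavy ones on top. That takes judgement, as no cutoff has been validated.

With this version and assembly, chromosome 10 at 70–74 Mb comes out of both genotype files and the map, followed by renumbering. The evidence for that crash is thin, so I'll see whether my counts single it out too. Any other chromosome that dies loses its worst block before I investigate memory. I'll record all cuts as untested.

The MHC on chromosome 20, around 25–28 Mb, stays in with a flag. I'll also watch chromosomes 4, 7, 14 and 21, and all chromosome ends.

Finishing won't prove accuracy. I'll withhold 30 Merinos at a time over five folds, mask them to the array and plot correlations by window. Hits in windows under roughly 0.7 are suspect.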